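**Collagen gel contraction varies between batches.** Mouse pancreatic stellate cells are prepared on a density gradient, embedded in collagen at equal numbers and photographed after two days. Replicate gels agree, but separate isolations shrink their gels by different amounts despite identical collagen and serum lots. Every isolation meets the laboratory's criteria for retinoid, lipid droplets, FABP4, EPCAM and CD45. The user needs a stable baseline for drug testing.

**Possible cause:** Batches may contain different amounts of mesothelium, which those criteria overlook. It can reach about one cell in three, though that estimate is tentative.

**Check:** At embedding, count the proportions of nucleated cells staining for GPM6A (mesothelial) and SCA1 (fibroblast). Use qPCR to compare mesothelial Msln and Upk1b with fibroblast Dpt.

**Remedy:** If mesothelium is appreciable, add SCA1-positive selection to a retinoid-positive, F4/80-negative sort for all batches. Before casting gels, verify that the mesothelial markers have fallen and Dpt remains. Compare Acta2 against unsorted cells, as sorting may activate them.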